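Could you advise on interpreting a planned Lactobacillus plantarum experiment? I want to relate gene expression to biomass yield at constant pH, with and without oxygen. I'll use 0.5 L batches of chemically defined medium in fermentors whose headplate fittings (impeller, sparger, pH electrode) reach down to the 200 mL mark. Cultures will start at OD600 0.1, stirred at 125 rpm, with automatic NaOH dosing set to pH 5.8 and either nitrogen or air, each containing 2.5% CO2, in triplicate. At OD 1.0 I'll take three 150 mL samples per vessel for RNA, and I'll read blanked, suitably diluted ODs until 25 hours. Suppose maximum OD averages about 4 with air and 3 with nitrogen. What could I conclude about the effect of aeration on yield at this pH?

If this comparison misled me despite agreeing triplicates and good blanks, I would look for something done to every vessel. Sampling usually disturbs a culture very little, but three 150 mL samples remove 450 mL of the 500 mL. That leaves about 50 mL, far below fittings that end at the 200 mL mark.

From OD 1.0 onwards, then, I have no stirring, no submerged sparging and no pH measurement in the culture. The exposed electrode might keep reading near 5.8 while lactic acid accumulates, or drift and trigger excessive NaOH dosing. Gas would still reach the surface, but oxygen transfer would change, and evaporation could concentrate the small remainder. Since two-thirds to three-quarters of the final biomass forms after sampling, I can't treat this as minor. Air might simply alter acid production and delay acid inhibition.

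I therefore couldn't conclude that aeration raises yield by a third at pH 5.8, because ODs of 4 and 3 would describe unstirred remnants at uncontrolled pH. I would take much smaller RNA samples, perhaps three of 10–20 mL, or run separate vessels for yield, then confirm the final pH offline and measure dry mass per sugar consumed.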